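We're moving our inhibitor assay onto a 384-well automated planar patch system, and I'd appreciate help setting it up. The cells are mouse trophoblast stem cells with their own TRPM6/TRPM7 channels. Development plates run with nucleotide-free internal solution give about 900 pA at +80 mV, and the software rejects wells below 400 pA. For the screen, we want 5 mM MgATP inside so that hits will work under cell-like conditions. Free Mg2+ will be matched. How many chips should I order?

Hold the order, because your typical well will probably fall below the cutoff. A planar chip dialyses cells just as a pipette does, and native TRPM6/TRPM7 is inhibited by MgATP even at matched free Mg2+. Complete insensitivity has been reported after overexpression, but endogenous TRPM6 only raises the IC50 from roughly 1.5 to 3.2 mM.

1. Forecast with I = I0 / (1 + ([MgATP]/3.2 mM)^1.8). Your 900 pA becomes about 280 pA at 5 mM, 480 pA at 3 mM and 630 pA at 2 mM.

2. Choose the concentration. At 2 mM you are at the low end of the cytosolic range and keep about 70%. If 5 mM is essential, accept about 30% and reconsider the cutoff against your leak and noise.

3. Run nucleotide-free and candidate solutions in interleaved wells or runs, with the amplitude filter off. Read the plateau, around 400 seconds, checking that timing on your instrument. If the ratio misses the forecast, titrate and refit.

4. Order chips from the amplitude, variance and pass rate in the final solution.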